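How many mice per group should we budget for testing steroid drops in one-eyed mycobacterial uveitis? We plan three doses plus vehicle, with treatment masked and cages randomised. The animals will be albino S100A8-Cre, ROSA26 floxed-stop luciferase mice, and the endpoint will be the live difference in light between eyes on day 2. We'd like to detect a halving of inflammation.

Your calculation assumes that the untreated lesion stands out from the tissue around it. If a signal is already lost in a fluctuating background, halving it changes almost nothing you can measure.

That is the risk for your vehicle group. S100A8-Cre gives no dependable difference between eyes in living mice, despite an infiltrate of nearly 80% neutrophils. Light from skin may be responsible, but this hasn't been tested. An effective steroid could look useless at every dose.

Change to LysM-Cre before settling on numbers. It labels myeloid cells more broadly, but gives usable contrast in the intact animal. Support for that ranking is modest, so first run vehicle and sham pilots. Average three or four exposures, expecting repeats to vary by 15–20%, and divide the difference between eyes by head fur flux from the same session. If vehicle clearly exceeds sham, size your groups to detect half that gap, using the variation between mice.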